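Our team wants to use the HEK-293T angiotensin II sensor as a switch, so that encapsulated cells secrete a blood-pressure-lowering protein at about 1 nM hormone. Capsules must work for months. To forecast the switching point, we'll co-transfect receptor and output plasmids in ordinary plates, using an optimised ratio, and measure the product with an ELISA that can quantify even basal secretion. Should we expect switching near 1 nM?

People will ask whether your readout could miss a small response, but an ELISA that measures basal output has the sensitivity you need.

The weak link is that the test cells and the working cells will hold their DNA differently. Newly delivered plasmids are shared out very unequally, whereas cells that work for months need stably maintained genes. A threshold depends on how much of each component a cell makes, so it may not transfer between the two.

That argument alone doesn't give a direction, but for this sensor it is known: co-transfected cells can need over a hundred times more hormone for a half-maximal response. Copy-number variation is the probable cause. Expect little at 1 nM, with switching perhaps at tens to hundreds of nanomolar. Your optimised ratio tunes only average expression, so don't rely on it. You could end up engineering an amplifier into a switch that was already set about right.

Make the forecast from a selected pool with the receptor integrated. Since you need lasting expression anyway, put both cassettes in Sleeping Beauty transposons with separate markers. For 600,000 cells, use 500 ng receptor plasmid, 2,000 ng output plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine for 16 hours, then select for about ten days. Fit a full curve from 1 pM to 10 µM and look at the output around 1 nM. The evidence is too narrow for you simply to divide the transient EC50 by a fixed number, so hold any amplifier work until you've measured the pool's.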